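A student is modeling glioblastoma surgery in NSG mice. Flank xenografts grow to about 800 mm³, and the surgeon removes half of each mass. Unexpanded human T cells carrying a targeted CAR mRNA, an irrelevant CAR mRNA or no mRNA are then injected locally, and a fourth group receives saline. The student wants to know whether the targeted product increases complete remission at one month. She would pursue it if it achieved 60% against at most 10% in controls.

**1. When does one-month remission become a poor test of a transient CAR?**

It becomes poor when unexpanded human T cells are injected beside the tiny remnant left by near-total resection of a subcutaneous xenograft. Even without a CAR, they can clear most or all such tumors, so burden during days 2–8 becomes the better primary endpoint.

**2. Should the student expect that difficulty?**

No. Her surgery leaves about 400 mm³ of established tumor. Background clearance depends on very little tumor remaining, and progression is expected even with a quarter left. Her controls should leave ample room to show benefit, although the CAR may also struggle against this much disease.

**3. How should she proceed?**

She should keep remission as her primary endpoint, randomize after surgery and use the same donor across T cell arms. For 80% power at two-sided 5% significance, the usual approximation gives 7.85 × (0.60 × 0.40 + 0.10 × 0.90)/0.50², or about 11 mice per arm. She should refine that upward with an exact power calculation and compare remission counts by Fisher's exact test.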